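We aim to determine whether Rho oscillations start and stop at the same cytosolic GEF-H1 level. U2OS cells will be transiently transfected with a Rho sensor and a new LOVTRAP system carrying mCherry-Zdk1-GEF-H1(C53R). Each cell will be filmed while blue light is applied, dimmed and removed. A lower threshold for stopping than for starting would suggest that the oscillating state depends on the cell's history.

A stopping threshold can be measured only where GEF-H1 actually falls. Removing the light does not ensure this, so eligibility will be settled before Rho traces are examined.

**Construct.** We will use NTOM20-CCL-moxBFP-CCL-LOV2. The case against plain TOM20-LOV2, namely aggregation and poor recapture, is anecdotal but sufficient to guide a new build.

**Cell numbers.** Even with the chosen anchor, about half of cells fail to recapture this cargo after extended illumination. We will image twice the number needed.

**Acquisition.** A dark baseline will precede 30 minutes of light at about 427 nm and 3 μW. Intensity will then drop in three steps over 10 minutes, followed by about 33 minutes of darkness. Cytosolic mCherry will be measured by epifluorescence outside the nucleus and mitochondria-rich regions.

**Eligibility.** A cell must show a cytosolic rise under light, followed by a decline toward baseline with renewed mitochondrial labelling. Continued oscillation in any other cell will not count as history dependence, since its stimulus remains present.

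**Comparison.** Within each eligible cell, we will compare measured cargo levels at oscillation onset and cessation. Eligible cells that keep oscillating will be retained and described separately.

**Reporting.** We will give the numbers imaged, excluded for failed recapture and analysed.

Are this anchor and schedule certain to deliver recapture? No. The anchor's advantage has no established size, and stepwise dimming is usable without being proven better than other timings. The cargo trace will show whether they worked in a given cell. We will therefore compare thresholds only where that trace confirms return, and image more cells if too few qualify.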